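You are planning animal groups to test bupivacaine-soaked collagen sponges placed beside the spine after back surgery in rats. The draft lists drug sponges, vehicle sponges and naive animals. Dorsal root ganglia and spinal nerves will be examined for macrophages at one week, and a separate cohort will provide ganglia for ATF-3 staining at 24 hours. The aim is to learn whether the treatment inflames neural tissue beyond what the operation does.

A collagen sponge carrying nothing but buffer can recruit more macrophages to nearby rat ganglia and spinal nerves than surgery alone. Use this fact to answer the questions.

**1. If macrophages rose equally in both sponge groups, could you blame the operation?**

No. The match would show only that bupivacaine added nothing detectable. Both groups would have received an operation and an implant, and either could contribute to the shared rise. Naive rats lack both, as does tissue from an unoperated side, so neither separates them. With the draft groups, you could report only a combined effect of surgery and implant. That would leave your aim unmet, since the sponge is part of the treatment.

**2. Would a strong ATF-3 signal in both groups change that answer?**

It would not. At 24 hours, ATF-3 rises to a similar degree whether or not a sponge is left in the wound, even where the sponge goes on to produce extra macrophages at a week. The macrophages need their own measurement. Use cell counts, because bulk CD68 mRNA can be inconclusive when counting reveals an excess.

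**3. Which groups and comparisons should the protocol specify?**

Specify surgery alone, sponge with vehicle, and sponge with bupivacaine, all with identical exposure. Your collagen product and vehicle may behave differently from others, so allow about five rats in each of the first two groups to check them. Harvest on day 7, take evenly spaced sections, and stain for ED1 (CD68). Have someone unaware of the groups count positive cells per tissue area in both ganglion and nerve.

Compare vehicle sponge with surgery alone. Assign a clear excess to sponge plus vehicle, without inferring harm from numbers alone. If none appears, state that none was detected at day 7 with that sample size. Then compare the two sponge groups to find what bupivacaine adds. Submit the protocol with all three operated groups.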